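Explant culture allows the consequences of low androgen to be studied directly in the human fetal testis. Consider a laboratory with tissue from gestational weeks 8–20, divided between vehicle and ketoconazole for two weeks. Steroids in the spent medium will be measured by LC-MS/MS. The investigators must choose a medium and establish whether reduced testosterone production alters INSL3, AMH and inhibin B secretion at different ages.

The base medium should contain neither hCG nor LH. Adding hCG throughout seems physiological, but it can mask suppression, plausibly by driving steroid synthesis hard enough to offset a partial block. It is also unnecessary here, since even second-trimester tissue makes enough testosterone unaided to reveal inhibition in pooled medium.

Culture 1 mm³ fragments in 40 µL hanging drops of supplemented MEMα with 10% fetal bovine serum. Allocate each fetus's tissue to vehicle and 1 µM ketoconazole, both with 0.1% DMSO. A separate arm receives 1 IU/mL hCG to confirm responsiveness. Replace all medium every 48 hours, pooling it per fragment over 14 days.

Percentage suppression is 100 × (1 − treated/mean vehicle value from the same fetus). Expect testosterone to fall by about two-thirds in the youngest tissue and by a third or somewhat more in older tissue. Confirm this with paired tests at each age before interpreting other hormones, because weaker suppression may explain negative results.

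Evidence for masking is limited, and laboratories' findings vary. Check locally by comparing both treatments with and without hCG.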